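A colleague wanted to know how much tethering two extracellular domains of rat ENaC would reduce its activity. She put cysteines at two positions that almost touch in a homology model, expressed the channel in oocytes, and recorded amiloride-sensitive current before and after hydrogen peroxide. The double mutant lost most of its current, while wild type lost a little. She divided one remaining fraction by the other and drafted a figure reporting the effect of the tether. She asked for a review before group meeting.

The figure may credit the tether with too much. Peroxide can strongly inhibit a channel through one engineered cysteine that has no partner, possibly by oxidizing it to sulfinic or sulfonic acid. Wild type lacks that cysteine, so dividing by wild type leaves this loss in the answer. She needs both single mutants and, above all, a reagent that spares them. A short pulse of dilute copper can do that.

She should take wild type, each single mutant and the double mutant through these steps.

1. Give 10 mM DTT alone for two to five minutes. A response confined to the double mutant suggests existing bonds, which should be reduced, followed by a wash, before oxidation.
2. Expose fresh oocytes to 1 µM copper sulfate for about 40 seconds, starting with wild type because copper sensitivity differs among species.
3. Wash, then give 10 mM DTT for one minute. A link should cause a change unique to the double mutant that outlasts the wash and reverses with DTT.
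4. Give other oocytes 0.045% peroxide for three minutes, a one-minute wash and two minutes of DTT. Extra loss in a single mutant that DTT cannot restore marks a side reaction.
5. Use the reagent that disturbs the controls least for the figure.

With R as amiloride-sensitive current after treatment divided by that before, inhibition from linking is 1 − R_double / R_expected, where R_expected = R_single1 × R_single2 / R_wildtype. This assumes independent effects, although linking and side oxidation compete for a thiol, so a large correction needs checking against the other reagent.

The copper recipe rests on one cysteine pair, and her controls must confirm it here. Her legend should describe a change in whole-cell current and say "linked", since copper might either catalyze a disulfide or bridge the thiols itself.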